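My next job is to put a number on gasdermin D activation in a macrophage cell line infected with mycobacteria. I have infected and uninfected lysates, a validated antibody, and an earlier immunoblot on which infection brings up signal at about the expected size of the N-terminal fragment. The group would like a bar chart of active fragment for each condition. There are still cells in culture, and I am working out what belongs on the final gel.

I should put an LPS plus nigericin control on that gel and quantify only the band that co-migrates with its fragment. It must come from the same cell type. For differentiated THP-1 cells, that means LPS at 100 ng/mL for four hours, then nigericin at 20 µM for half an hour.

Expected size is too loose a test, because infected THP-1 cells can carry two gasdermin D species within 2 kDa of each other, with only one matching the pore-forming fragment. Antibody validation cannot choose between them when good antibodies see both. I could report twice the true signal if they are equally strong, or claim activation from the wrong band altogether.

Support for this comes from just one cell line, so I will check ours with a long 12% Bis-Tris run and a light exposure. A mixed lane of control and sample can clarify a doubtful alignment. My bars will show matching band over actin, labeled as cleavage. Any extra band gets recorded separately, with no claim that it is active or inactive.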